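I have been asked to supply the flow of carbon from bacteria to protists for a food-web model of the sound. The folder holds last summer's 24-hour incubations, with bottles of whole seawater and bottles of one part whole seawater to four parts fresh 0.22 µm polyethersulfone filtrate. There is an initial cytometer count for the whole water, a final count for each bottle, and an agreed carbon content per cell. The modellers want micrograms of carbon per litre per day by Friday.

Fresh filtrate of coastal seawater commonly still contains about a tenth of the prokaryotes. My carbon flux depends on a grazing rate, which depends on how many cells the diluted bottles started with, so I must settle that first.

Nobody counted the filtrate. Passage varies with membrane material, and for polyethersulfone I will take f = 0.12, bracketed by 0.09 and 0.15. With whole-water count N and whole-water fraction D = 0.2, the start is N₀ = N × [D + (1 − D) × f]. That gives 0.296N, almost one and a half times what the recipe suggests.

Next I need net growth, k = ln(Nₜ/N₀)/t, for every bottle. The undiluted bottles simply start at N. Grazing is then g = (mean diluted k − mean undiluted k)/0.8. The divisor stays at 1 − D because the filter does remove the grazers.

How much does this matter? Starting from 0.2N would add ln(1.48), or about 0.4 per day, to diluted growth, and about 0.5 per day to grazing. That could be as large as the real rate, and it would go straight into the model.

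For the flux, I will multiply g by mean abundance in the undiluted bottles, (Nₜ − N)/ln(Nₜ/N), in cells per litre, and then by carbon per cell in micrograms. I will repeat everything at both ends of the range for f, which moves g by about 0.1 per day either way.

My covering note must say that f is assumed and that the evidence behind it is narrow. It should also say that passing cells are smaller and taxonomically different, so the diluted community may not grow quite like the original. If sampling resumes, I will request filtrate and whole-water counts for each batch, time-zero counts for all bottles, and a filtrate-only incubation.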